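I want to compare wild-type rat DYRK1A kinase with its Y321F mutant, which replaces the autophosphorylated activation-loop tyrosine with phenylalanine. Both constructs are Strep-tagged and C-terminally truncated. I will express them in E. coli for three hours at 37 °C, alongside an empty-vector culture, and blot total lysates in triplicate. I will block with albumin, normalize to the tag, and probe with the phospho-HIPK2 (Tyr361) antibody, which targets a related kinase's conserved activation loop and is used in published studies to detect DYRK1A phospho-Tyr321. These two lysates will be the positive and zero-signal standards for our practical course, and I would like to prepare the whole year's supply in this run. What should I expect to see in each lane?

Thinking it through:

The wild-type lane should show a strong phospho-band at the size of your truncated construct, because DYRK1A autophosphorylates as it folds, even in bacteria. The empty-vector lane should be blank there. E. coli has little tyrosine phosphorylation, and although its biotin carrier protein can bind Strep-Tactin, it runs near 20 kDa, well below your kinase. Expression at 37 °C may produce inclusion bodies, lowering phosphorylation per unit of tag, but enough should fold to give a usable positive.

The mutant lane is less certain. Removing Tyr321 guarantees a blank only if the antibody has nothing else to recognize. DYRK1A has another tyrosine, Tyr319, just two residues away in the same loop. Y321F impairs the kinase but leaves its catalytic machinery intact, and the initial autophosphorylation necessarily happens without phospho-Tyr321. The mutant could therefore phosphorylate that neighbour, or tyrosines elsewhere, with three hours to do so and little opposing phosphatase activity.

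Would the antibody see that? It was raised against HIPK2, so its usefulness for DYRK1A already depends on tolerating differences around the phosphotyrosine. Detecting phospho-Tyr321 does not establish that it ignores phospho-Tyr319, and overexpression can make even weak binding visible. Albumin blocking and tag normalization would not remove this signal, because it would come from real phosphate on the same protein.

Expect a strong wild-type band, a blank vector lane and tag signal for both constructs, with a substantial risk of a phospho-band in Y321F, possibly a prominent one. I cannot predict its intensity confidently, but I would not trust this mutant as a zero. Make a catalytically dead version, such as D287N, your intended zero standard, and run one small pilot blot beside the other three lysates before preparing the year's supply. Scale up once that lane shows plenty of tag and no phospho-signal at the exposure your students will use.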